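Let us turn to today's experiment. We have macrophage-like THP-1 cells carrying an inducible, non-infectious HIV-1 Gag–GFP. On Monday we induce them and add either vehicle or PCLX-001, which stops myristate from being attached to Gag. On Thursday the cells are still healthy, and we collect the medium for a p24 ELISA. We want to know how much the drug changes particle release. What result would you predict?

Measure pelleted Gag alongside the ELISA, and expect them to move in opposite directions. Unmyristoylated Gag fails to assemble but apparently still escapes in soluble form, which the ELISA also counts. Total p24 can roughly triple while particles become undetectable, although that size rests on one engineered line. So save some cleared medium for ELISA, spin the remainder through 20% sucrose at about 120,000 g for an hour at 4°C, and blot equal proportions of each pellet. Divide each readout by its vehicle value. The pellet tells you about particle release.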